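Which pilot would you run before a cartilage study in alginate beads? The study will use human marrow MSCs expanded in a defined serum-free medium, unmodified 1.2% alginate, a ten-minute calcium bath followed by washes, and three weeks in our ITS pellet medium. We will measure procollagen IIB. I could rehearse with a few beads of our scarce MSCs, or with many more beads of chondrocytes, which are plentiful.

People often fret about calcium exposure, but a brief bath followed by washing is routine for encapsulation.

The larger change is that you are carrying a minimal medium from one culture format into another. Its success in the first shows only that it is sufficient alongside whatever that format provides. Take away close neighbours and places to attach, and some cell types may need support that the recipe lacks, while others manage well.

Unmodified alginate separates cells and gives them almost nothing to grip. So does agarose, where serum-free-expanded marrow MSCs can die by day 10 in an ITS medium that differentiates their pellets well. Chondrocytes survive there, so a chondrocyte rehearsal could approve conditions that then cost you your MSCs. For alginate this is only a suspicion, since it is untested and lost anchorage is an unproven explanation even in agarose.

Run the small MSC pilot, and split it. Give half the beads plain pellet medium, and half the same medium containing 5% of your defined expansion medium at every feed. In agarose, 5% SPE-IV preserves survival without preventing differentiation, although the evidence is slim. With another product, titrate around that dose. Compare live/dead staining in intact beads near day 10, and check procollagen IIB at day 21. If the supplemented beads survive better and still differentiate, keep the supplement throughout the study.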